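Dear student,

Purifying an enzyme without oxygen is meant to protect its delicate metal centres. For bacterial formate hydrogenlyase, an oxygen-free atmosphere containing hydrogen does protect hydrogenase activity, but one loosely bound subunit almost disappears, possibly because hydrogen weakens its attachment. A preparation can succeed by its usual standard while shedding its least secure part. Bear that in mind for your project.

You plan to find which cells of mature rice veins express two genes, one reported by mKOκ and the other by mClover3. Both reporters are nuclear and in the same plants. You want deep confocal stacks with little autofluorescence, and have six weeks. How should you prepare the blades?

You will need clearing, which is another extraction judged by a standard that ignores losses. Transparency and bright orange nuclei could reassure you, as enzyme activity does, while green has faded. Cells expressing both genes would then seem to express one.

The enzyme's remedy is a different atmosphere, whereas yours is fixation suited to the more demanding protein. Although mKOκ withstands ClearSee after 1.5 hours, mClover3 needs scraping and three hours, perhaps because fixative penetrates poorly. Scrape the upper surface two or three times, keeping it wet. Fix 5 mm pieces in fresh 4% formaldehyde with 0.1% Silwet L-77, cycling the vacuum five times initially and every quarter hour thereafter. Wash, clear for up to four weeks, and check shallow green nuclei against live images of the same leaf.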